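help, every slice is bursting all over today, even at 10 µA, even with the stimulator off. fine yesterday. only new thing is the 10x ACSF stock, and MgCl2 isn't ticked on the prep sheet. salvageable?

Probably, yes. The stock almost certainly has no magnesium, which unblocks NMDA receptors and is a standard way to make slices burst spontaneously.

- Make fresh ACSF, ideally from a new stock in case anything else was missed. If time is short, add your usual magnesium to the 1x: 1 mL of 1 M MgCl2 per litre gives 1 mM, and most recipes use 1 to 2 mM.
- Replace the solution in the holding chamber as well as the rig, using ACSF that is already bubbled and at the right temperature.
- Wash one slice for 20 to 30 minutes with the stimulator off, then try a weak pulse. If the bursts stop and the response looks like yesterday's, you have your explanation.
- If it still bursts, remake everything from the salts, checking potassium and calcium particularly, and cut fresh slices if that fails too. Normal osmolarity won't rule out missing magnesium, because the difference is too small.

Even slices that settle are best kept for practice or pilot work. Prolonged bursting can leave synapses potentiated and the network hyperexcitable, so recut for plasticity or excitability data, and flag anything already recorded today.

Label or discard the suspect stock now so nobody else uses it, and check whether it also went into your cutting solution.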